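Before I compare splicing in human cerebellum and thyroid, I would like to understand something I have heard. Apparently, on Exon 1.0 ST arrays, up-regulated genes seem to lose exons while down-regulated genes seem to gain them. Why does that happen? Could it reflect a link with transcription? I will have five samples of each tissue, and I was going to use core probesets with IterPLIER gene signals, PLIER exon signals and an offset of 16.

The pattern is an artifact of the processing you describe. Gene signals from IterPLIER tend to change more than the corresponding exon signals from PLIER. Since the splicing index is exon log change minus gene log change, it is pushed negative when a gene goes up and positive when it goes down. As a result, some 90% of significant exons in up-regulated genes are scored as skipped, and some 95% in down-regulated genes as included.

Why the two signals differ is less settled. The leading suspicion is that IterPLIER overstates gene changes. Alternatively, adding 16 might flatten exon changes more than gene changes, because a constant matters most to dim signals. You do not have to resolve this, since the fix is identical in either case.

First, and most importantly, process your ten raw files with RMA at both the gene and exon levels. Its output is already log2, and needs no offset. Do not try to rescue the old pipeline by dropping faint probesets or demanding p < 0.001, because the skew survives both.

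Second, calculate cerebellum minus thyroid changes, form the index for each exon, and test it across the replicates. You may get fewer calls than the old pipeline would give.

Third, plot the index against gene log2 change and calculate the correlation. Its magnitude is what counts, since RMA can leave a slight but statistically significant trend.

Fourth, tabulate skipped and included exons, once for genes higher in cerebellum and once for genes lower there. A correlation around -0.4 or beyond, together with one-sided counts that swap direction, disqualifies the calls. A value within about 0.1 of zero, with splits from about 30:70 to 70:30, clears you to continue.

Finally, an even distribution of calls does not verify any single exon. Go with RMA, and put your strongest cerebellum and thyroid candidates through RT-PCR.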